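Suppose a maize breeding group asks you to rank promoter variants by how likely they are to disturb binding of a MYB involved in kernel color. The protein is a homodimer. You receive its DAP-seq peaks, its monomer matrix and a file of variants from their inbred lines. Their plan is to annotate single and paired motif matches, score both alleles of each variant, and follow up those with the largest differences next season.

A quick ranking could label some of the most disruptive variants harmless. At gaps of about 0–1 bp, one subunit may prefer bases quite unlike the monomer motif. Variants in that half then appear to lie in irrelevant flanking DNA, even if this is the protein's commonest dimer site. So get the sites right first.

Begin by counting consensus pairs for every orientation and gap, against a background with the same monomer abundance. Leave negatives at short or overlapping spacings open.

Now comes the step that matters most. Learn matrices across the entire dimer site, forcing neither half to look like the monomer and allowing several per arrangement. Use high-throughput SELEX with long random inserts and full-length protein, since truncation can shift spacing preferences. Build each matrix from an enriched seed plus its single-mismatch neighbors. Peaks alone usually undersample long motifs. If they are all you have, align and orient monomer matches and build matrices from subsets with enriched words at fixed offsets, but reserve some peaks, because that route is untested.

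Third, scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks. Change the informative bases in any altered half and rescan. Unless matches fall sharply, the normal half may be doing the work.

Fourth, score bound and unbound windows by their best match, and compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but little gain does not disqualify a conventional one. Inspect peaks with high dimer and low monomer scores.

Fifth, list enriched conventional sites and validated altered ones, confirming dimers by gel shift against a single-site probe. If you borrowed a matrix, check whether simulated sequences selected with a looser true motif reproduce its enrichment. Evidence for drastic alteration is thin, and paralogs differ.

Only then should you score both alleles with those matrices and rank the differences.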